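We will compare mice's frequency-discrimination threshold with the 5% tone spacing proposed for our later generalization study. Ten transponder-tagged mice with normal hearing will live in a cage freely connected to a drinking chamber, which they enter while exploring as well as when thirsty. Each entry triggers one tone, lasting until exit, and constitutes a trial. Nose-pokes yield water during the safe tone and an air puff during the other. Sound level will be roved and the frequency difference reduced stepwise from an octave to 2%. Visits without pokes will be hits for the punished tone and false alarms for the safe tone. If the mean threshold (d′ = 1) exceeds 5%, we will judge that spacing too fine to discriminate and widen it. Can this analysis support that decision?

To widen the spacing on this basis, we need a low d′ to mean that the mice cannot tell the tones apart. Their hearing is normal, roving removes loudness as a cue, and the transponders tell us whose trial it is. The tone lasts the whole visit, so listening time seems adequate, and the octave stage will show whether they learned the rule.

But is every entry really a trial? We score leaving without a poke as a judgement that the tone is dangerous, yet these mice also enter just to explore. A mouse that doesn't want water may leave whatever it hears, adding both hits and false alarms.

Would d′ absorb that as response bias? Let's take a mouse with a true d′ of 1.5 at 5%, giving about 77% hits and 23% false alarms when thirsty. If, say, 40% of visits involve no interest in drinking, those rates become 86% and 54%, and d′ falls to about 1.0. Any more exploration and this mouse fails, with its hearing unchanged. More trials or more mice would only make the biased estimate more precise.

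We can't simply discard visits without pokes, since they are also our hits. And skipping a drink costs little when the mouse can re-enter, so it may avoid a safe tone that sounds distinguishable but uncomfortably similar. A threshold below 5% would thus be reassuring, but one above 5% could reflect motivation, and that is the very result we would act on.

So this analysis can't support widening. What we still need to know is whether d′ reaches 1 at 5% when a mouse is actually trying to drink. That calls for some sign of its intention that is separate from its answer to the tone. Entering the chamber doesn't supply one. A very brief stay is suggestive, but the tone is already playing, so a quick exit could also be real avoidance. The cleanest sign is something the mouse does before it hears anything.

I'd therefore keep the chamber silent on entry and have the mouse start the tone with a poke at the water port. A second poke within a set response window would bring water or the air puff, and withholding it would count as a hit or a false alarm. A mouse that merely wanders through would generate no trial, and because initiation precedes the sound, the tone's identity can't influence which visits we count.

We can then calculate each mouse's threshold from the initiated trials, using safe and punished trials from the same days. After the hardest step, I'd return to an easy difference to confirm that the mice are still following the rule. If they are, and the mean threshold still exceeds 5%, we have reasonable grounds to widen the spacing.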